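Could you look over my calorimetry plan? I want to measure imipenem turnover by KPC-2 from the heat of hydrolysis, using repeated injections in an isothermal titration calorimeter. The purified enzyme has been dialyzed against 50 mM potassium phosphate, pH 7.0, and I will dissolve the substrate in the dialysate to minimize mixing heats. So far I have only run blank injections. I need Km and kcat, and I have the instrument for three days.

Redo the dialysis first. Phosphate competes with substrate for KPC-2 (Ki about 7 mM), whichever instrument records the rate. At 50 mM, expect Km, and any IC50 you measure later, to come out several times too high. Blank subtraction cannot remove this, and the curves will look normal.

1. Dialyze into 10 mM HEPES with 150 mM NaCl, pH 7.0, until residual phosphate is below 0.5 mM. Include 0.1 mg/mL BSA in both cell and syringe solutions.
2. Measure the apparent reaction enthalpy in each buffer you use, since buffer ionization contributes heat. Confirm that hydrolysis does not shift the pH.
3. Run replicate titrations at 10, 30 and 100 mM HEPES, balancing ionic strength with NaCl because salt also affects rates. Even HEPES raises Km when concentrated.
4. Fit the runs together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and work well below the fitted Ki.

The size of the bias is less established for imipenem than for cephalothin, so add a matching phosphate series if time allows.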